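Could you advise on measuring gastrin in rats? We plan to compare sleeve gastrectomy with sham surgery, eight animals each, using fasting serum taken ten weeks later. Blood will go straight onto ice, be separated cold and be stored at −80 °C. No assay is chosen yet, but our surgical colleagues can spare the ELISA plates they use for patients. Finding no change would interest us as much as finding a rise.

Peptide breakdown is the usual fear, and your cold handling already addresses it. What catches my eye is that the test on offer earned its reputation on a relative of your target. A reagent that grips one local structure can overlook a near neighbour, and the output gives no hint of the omission. Sugar chemists meet this with an enzyme that clips terminal galactose from their standards but leaves it on certain zebrafish chains, where it is attached to a second galactose. Their controls pass and their negatives are wrong.

Here the reassuring standard would be human gastrin, and the possibly overlooked neighbour rat gastrin. A real rise could be flattened into the very null you are prepared to publish.

I can't say that this happens in rats. In mice, however, a human ELISA with published use can miss established hypergastrinaemia. The evidence is limited to one kit, and poor recognition is only one possible explanation.

Before committing your samples, therefore, try any candidate assay on four rats given sustained, strong proton pump inhibition and four matched untreated rats, verifying that acid is suppressed. Do spikes and serial dilutions too, remembering that human spikes don't test recognition of rat hormone and that cross-reacting material can dilute linearly. Require a clear rise of roughly the expected size. If it is missing or badly compressed, use a radioimmunoassay validated in rats.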